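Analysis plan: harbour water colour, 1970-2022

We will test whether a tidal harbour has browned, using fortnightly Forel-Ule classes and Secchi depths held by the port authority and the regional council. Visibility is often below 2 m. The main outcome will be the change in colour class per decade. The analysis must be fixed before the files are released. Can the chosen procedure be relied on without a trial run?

After removing off-scale entries, we will tabulate by year and programme the samples with Secchi depth at or below 2 m and the number reaching class 12. Old series can lack classes 12-21 for years while passing range checks, so a single slope could confuse changed practice with browning.

Any long gap despite many turbid samples will be taken to end when high classes become consistent. We will then request equipment records, since counts cannot separate little use of the Ule set from greener water.

The tabulation needs no trial and will show a gap wherever turbid samples are plentiful. Whether this harbour has one cannot be predicted from the thin existing evidence. Secchi depth is a workable substitute for clarity alone, although we must check for whole-metre readings, which can mask change at 1-2 m. Excluding years is only worth trying, as it may remove real change and does not verify later data.

If a gap remains unexplained, we will report slopes with and without the whole period and declare browning across it unresolved.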